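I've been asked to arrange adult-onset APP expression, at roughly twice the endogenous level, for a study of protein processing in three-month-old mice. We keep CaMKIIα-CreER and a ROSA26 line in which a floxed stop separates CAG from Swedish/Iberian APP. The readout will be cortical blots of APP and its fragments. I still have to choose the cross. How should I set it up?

Twofold expression would be low for producing plaques, but this study needs only protein from young animals.

What makes me pause is relying on a strong promoter behind a Cre switch. When such a cassette feeds an intermediate, which must then activate another gene, good performance with one set of partners can become no output with another. The CAG-driven converter ztTA can fail like that with neuronal CreER and tetO-APP, for unknown reasons, whereas ROSA-LNL-tTA gives two to three times endogenous APP.

But converter failure needs a converter. In our allele, removing the stop puts APP directly under CAG, with no tTA or tetO involved. Heterozygotes give about twofold expression, which is what I've been asked for.

I'll make the ordinary two-line cross, keep mice heterozygous for both alleles along with littermate controls, give tamoxifen at about eight weeks and run the planned blots.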